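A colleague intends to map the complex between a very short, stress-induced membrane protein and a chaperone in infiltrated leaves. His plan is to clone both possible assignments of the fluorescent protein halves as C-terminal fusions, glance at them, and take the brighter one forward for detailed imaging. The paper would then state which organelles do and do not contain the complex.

He should carry both pairings through to the final figure and add versions with the short protein tagged at its N terminus. Brightness does not show that a map is complete. With a very small membrane protein, both pairings can fluoresce while one leaves an entire organelle unlabelled, and changing the tagged end can put the signal in another compartment. His protein may behave this way, and discarding the dimmer pairing would remove his chance to notice.

The four combinations belong side by side, with negative controls and a marker for every candidate organelle. Cells should be picked without regard to overlap. Before writing that a compartment lacks the complex, he should also image the short protein alone, fused at each end in turn to an intact fluorescent protein, over a range of inocula.

If the patterns differ, he should show them all and describe any site peculiar to one as a candidate, since the images cannot say which matches the untagged proteins. I recommend approving the plan once these comparisons replace the selection by brightness.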